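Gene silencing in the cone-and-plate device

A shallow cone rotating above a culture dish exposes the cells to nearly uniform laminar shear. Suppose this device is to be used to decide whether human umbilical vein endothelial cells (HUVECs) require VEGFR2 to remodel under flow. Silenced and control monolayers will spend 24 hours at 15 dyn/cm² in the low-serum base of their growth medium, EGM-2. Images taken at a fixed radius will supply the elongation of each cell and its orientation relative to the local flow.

Each image records how cells responded to shear in one particular fluid, and that fluid can determine the result. In M199, VEGFR2 siRNA suppresses HUVEC alignment and elongation. In EBM-2, the base of EGM-2, it suppresses neither. An investigator who simply keeps the familiar base will therefore conclude that the receptor is unnecessary.

The difference belongs to the basal medium, because it remains when serum is matched and growth supplements are omitted. The responsible ingredient and its mode of action are unknown. The effect is established for a day of laminar shear at 12–15 dyn/cm², and the following procedure also checks it in your own device.

1. Prepare control and silenced cells from the same donor. Tie-2 siRNA is a useful positive control, since it suppresses both responses in either medium.
2. Plate on fibronectin at 100,000 cells/cm² and culture for 48 hours in EGM-2.
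3. Divide the dishes of every group between EBM-2 and M199, each containing 2% fetal bovine serum and 1% penicillin/streptomycin. Make the change four hours before starting the cone.
4. Apply 15 dyn/cm² for 24 hours to every dish.
5. Confirm depletion and an unbroken monolayer in both media. Expect a few Tie-2-depleted cells to detach in low-serum M199.
6. Stain VE-cadherin and fit an ellipse to each outline, sampling more than 500 cells over at least five fields per dish. Elongation is the long axis divided by the short axis. Orientation is the angle between the long axis and the flow, which here runs tangentially.
7. For each measure, subtract the control value from the knockdown value within each medium, and test whether these two effects differ.

If the effects agree, continue in either medium and confine the claim to the media and shear tested, remembering that residual protein may still function. If they differ, report a medium-dependent effect and work in the medium that reveals it. For VEGFR2, plan on M199.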